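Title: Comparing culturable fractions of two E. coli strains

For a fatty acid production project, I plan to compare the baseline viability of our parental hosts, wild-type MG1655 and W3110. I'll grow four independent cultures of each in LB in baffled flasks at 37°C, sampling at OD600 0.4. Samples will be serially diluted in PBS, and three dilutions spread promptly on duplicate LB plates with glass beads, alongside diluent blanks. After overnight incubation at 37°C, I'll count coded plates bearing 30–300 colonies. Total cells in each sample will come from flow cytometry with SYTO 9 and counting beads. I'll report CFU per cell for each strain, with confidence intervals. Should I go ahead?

CFU per cell is a ratio of two separate measurements, so the main question is whether either could be biased differently between strains while the blanks stay clean and the duplicate plates agree.

Clumping is one candidate, since K-12 stocks can differ in autoaggregation and a clump yields only one colony. However, a clump or an unseparated pair of daughter cells also registers as one cytometer event, so the error largely cancels. Well-shaken cultures at low density are also unlikely to aggregate heavily.

A second possibility is that one strain dies during handling. Some W3110 stocks carry a defective rpoS allele, which could reduce survival under starvation or other stress. That would matter in stationary phase or after a long wait in buffer, but at OD600 0.4 in LB, RpoS activity is low in both strains, and prompt plating from PBS imposes little stress. Prompt handling also leaves little time for further division.

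The denominator could mislead if the strains differed in size or dye uptake. Here, though, optical density only sets the sampling point, and the total comes from events counted against beads. SYTO 9 labels both intact and damaged cells, and rapidly growing E. coli are rich in nucleic acid, so modest brightness differences are unlikely to push either strain below the detection threshold. Both strains will probably give values near one, and a gap of a few percent may go unresolved, but that would still answer a question about baseline viability.

None of these risks seems likely to distort the comparison under the stated conditions. It is reasonable to be fairly confident that the design will measure the culturable fraction of each host during exponential growth, so go ahead as planned.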